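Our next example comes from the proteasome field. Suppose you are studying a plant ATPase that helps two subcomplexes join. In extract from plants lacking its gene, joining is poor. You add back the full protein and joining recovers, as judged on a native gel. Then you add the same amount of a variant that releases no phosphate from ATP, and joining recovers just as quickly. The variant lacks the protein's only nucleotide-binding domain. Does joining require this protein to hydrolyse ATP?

Before answering, ask whether the variant could split even one ATP. Some active-site mutants can. They bind the nucleotide, cleave it and hang on to the products, so they look dead when you measure free phosphate. If each particle needs just one cleavage, such a mutant can rescue by the very chemistry you thought you had removed.

Now look at our construct. The nucleotide-binding domain is gone, so there is nowhere for ATP to sit and no first cleavage to overlook. You can read this rescue in the usual way, and searching for trapped ADP would add nothing.

So measure joined complex as a fraction of joined plus unjoined material, following one subunit. Subtract the value for extract given buffer alone, and compare the two proteins across a time course in independent extracts. If they agree, conclude that this protein promotes joining without binding or hydrolysing ATP, perhaps as a scaffold. Keep that claim to the joining step, since the missing domain may have another job.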